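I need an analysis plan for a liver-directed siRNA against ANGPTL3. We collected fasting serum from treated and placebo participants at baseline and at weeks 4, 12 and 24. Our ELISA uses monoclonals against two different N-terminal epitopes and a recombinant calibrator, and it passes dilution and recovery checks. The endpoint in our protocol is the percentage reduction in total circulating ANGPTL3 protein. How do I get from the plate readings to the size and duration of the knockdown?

Your existing ELISA suits this job. Such assays mislead when their readings are taken as the amount able to inhibit endothelial lipase, because that activity needs trimers and much of the serum protein appears to be monomer. Your endpoint is total circulating protein. Monomers and trimers both belong in that total, so you want an assay that counts both, and there is no need to build a trimer-selective one.

1. Put all visits from each participant on one plate, and balance treated and placebo participants across plates. Keep the operator blinded, use one reagent lot, and match the freeze-thaw histories.
2. Run samples in duplicate, with a full standard curve and low and high serum controls on every plate. Set acceptance limits beforehand.
3. Fit the standards with a four-parameter logistic curve, interpolate the samples and multiply by their dilution factors.
4. Pay particular attention to the bottom of the range, because strong knockdown can push samples below the quantification limit. Rerun those at a smaller validated dilution. Treat any that remain too low as censored, since entering zero would exaggerate the effect and dropping them would understate it.
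5. For each participant and visit, calculate percentage reduction as 100 × (1 − visit concentration / baseline concentration). Plot the individual time courses.
6. Fit a repeated-measures model to the log follow-up concentrations, with treatment, visit, their interaction and log baseline as predictors. If d is the treated-minus-placebo difference on the natural log scale, the placebo-adjusted reduction is 100 × (1 − exp(d)). Transform the confidence limits in the same way.
7. Describe duration by the reduction remaining at weeks 12 and 24, noting that the true low point could lie between visits.

Label the result as the reduction in total serum ANGPTL3, and give the absolute concentrations alongside the percentages. That answers the question in your protocol directly.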